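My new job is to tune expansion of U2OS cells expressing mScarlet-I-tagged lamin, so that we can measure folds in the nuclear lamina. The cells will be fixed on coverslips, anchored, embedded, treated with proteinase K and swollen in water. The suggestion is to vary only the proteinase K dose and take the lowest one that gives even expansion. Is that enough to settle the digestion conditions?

I should titrate proteinase K alone, as suggested. I would have to tune two digestions together if a crude wall enzyme came first, as in fission yeast, where adding PMSF to Lallzyme wrecks expansion at minimal proteinase K, plausibly by silencing a helpful stray protease. But U2OS cells have no wall, and proteinase K is the only enzyme I am adding. I'll run a dose series on coverslips fixed together, hold time and temperature constant, and check nuclear shape, expansion and brightness. Then I'll adopt the lowest dose that expands fully and evenly.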